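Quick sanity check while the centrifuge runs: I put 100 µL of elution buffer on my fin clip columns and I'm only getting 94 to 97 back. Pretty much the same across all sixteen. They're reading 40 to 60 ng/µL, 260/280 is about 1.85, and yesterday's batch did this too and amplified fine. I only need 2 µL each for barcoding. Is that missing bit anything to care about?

No, that's normal. The silica membrane and plastic hold back a few microlitres, so 94 to 97 µL out of 100 is good recovery. Your concentrations and purity are fine too, and there's no need to spin again or do a second elution.

Carry on with the PCR just as you did yesterday. At 2 µL each, you have enough for more than 40 reactions per sample. Keep the extracts in the fridge if you're using them this week, and at -20 °C after that.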